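A neuron flashes, and the peak falls between two frames. That is one reason a faster calcium indicator can give smaller signals than its predecessor; reduced build-up during bursts is probably another. Judge it by the old indicator's norms, and healthy animals look impaired.

Now take a gene delivery vector said to enter cells through either of two receptors. Its dose is calibrated on ordinary cells, where the better receptor does most of the work. Give that dose to human cells with only the poorer one, and almost nothing gets in.

Both yardsticks have a property of the original case built into them, so both promise more of the same.

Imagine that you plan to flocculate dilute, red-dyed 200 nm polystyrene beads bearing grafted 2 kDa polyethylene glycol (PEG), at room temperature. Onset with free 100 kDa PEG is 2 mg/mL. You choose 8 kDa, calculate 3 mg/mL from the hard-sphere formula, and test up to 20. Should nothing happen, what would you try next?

Your old indicator, your good receptor, is the long polymer. Starting from it credits the short one with too much potency, and you might blame perfectly good beads for the empty result.

The analogy can't tell you how far to go. For these particles, chains of 2–8 kDa require 40–50 times as much by mass, roughly 80–100 mg/mL, possibly because they enter the grafted layer. That figure is thinly documented, so bracket it. With the vector you might change delivery systems, but here you can simply raise the dose. Dissolve 300 mg/mL, and test final concentrations from 40 to 150 beside a polymer-free tube. Expect quick settling above onset, and check that dilution redisperses the flocs.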